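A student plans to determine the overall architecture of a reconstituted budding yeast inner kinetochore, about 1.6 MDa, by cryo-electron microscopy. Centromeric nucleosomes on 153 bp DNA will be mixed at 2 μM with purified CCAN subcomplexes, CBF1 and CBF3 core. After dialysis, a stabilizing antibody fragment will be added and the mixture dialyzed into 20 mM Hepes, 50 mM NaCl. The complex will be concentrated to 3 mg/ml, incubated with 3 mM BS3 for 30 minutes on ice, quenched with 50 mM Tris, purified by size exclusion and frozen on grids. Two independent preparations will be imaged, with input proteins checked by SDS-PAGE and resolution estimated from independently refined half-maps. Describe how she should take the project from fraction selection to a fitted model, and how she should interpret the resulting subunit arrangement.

If I imagine her ending with a convincing but wrong model, I look first at what the checks miss. SDS-PAGE verifies the inputs, while half-maps and repeat preparations measure reproducibility, so a consistently trapped artefact would pass them all. Could BS3 create one? It can capture transient contacts and favour compact states, but inventing the overall architecture would require a wrong arrangement to dominate and align as a well-defined particle. With a preassembled complex, brief treatment on ice and subsequent size exclusion, I think that unlikely. Hepes does not compete with the reaction, and Tris arrives only at the quench.

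I also wonder about the antibody fragment, which could cover a surface that a kinetochore protein normally uses. If it binds the histone acidic patch, it could displace CENP-C locally. Rearranging the whole assembly would mean overriding extensive protein and DNA contacts, which is much less likely, particularly when it is added after assembly.

I would have her take the symmetrical peak with the expected size, avoiding the void and trailing subcomplexes, and check it by A260/A280, mass photometry and negative stain. An uncross-linked aliquot run in parallel would show which subunits comigrate. After screening ice and orientations, she should collect movies, correct motion, estimate CTF, and use 2D classification, ab initio reconstruction and 3D classification to separate complete from partial assemblies. She should refine without imposed symmetry, then locally refine mobile modules. Known or predicted structures can be docked as rigid bodies and adjusted only where local resolution permits, with CBF1 and CBF3 anchoring the DNA register.

I expect this to give a sound overall architecture. She can interpret well-supported subunit positions, copy numbers and the DNA path as those of the stabilized, reconstituted complex, treating weak density as flexibility or partial occupancy and contacts beside the antibody more cautiously. Interface mutations in yeast would then test their relevance in cells.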